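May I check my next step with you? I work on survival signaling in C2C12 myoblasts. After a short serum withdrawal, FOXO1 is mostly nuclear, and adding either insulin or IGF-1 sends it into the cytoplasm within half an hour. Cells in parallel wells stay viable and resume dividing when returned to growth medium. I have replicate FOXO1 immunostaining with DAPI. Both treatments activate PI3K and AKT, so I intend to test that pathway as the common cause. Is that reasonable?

Yes, go straight to the pathway test. A shared shift becomes hard to interpret when the treatments are killing cells, because some death stimuli release several nuclear proteins together. That situation calls for imaging a related protein under every stimulus. You are giving growth and survival factors to cells that remain healthy, so death-associated release is not a competing explanation. AKT-dependent nuclear exclusion is also well-established FOXO1 behavior.

Pretreat with vehicle, a PI3K inhibitor or an AKT inhibitor, then add insulin, IGF-1 or neither. Keep exposures brief and fix all wells at the same time. After background subtraction, express integrated cytoplasmic FOXO1 intensity as a share of the whole-cell total, and compare conditions across independent cultures. Blot for phosphorylated AKT and FOXO1 to verify stimulation and inhibition.

For genetic support, compare wild-type FOXO1 with a mutant lacking its three AKT phosphorylation sites. If the inhibitors and the mutation keep FOXO1 nuclear under both ligands, you can attribute both responses to that pathway.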